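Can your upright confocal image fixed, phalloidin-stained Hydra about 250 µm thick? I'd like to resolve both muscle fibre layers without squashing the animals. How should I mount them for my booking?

Yes, an upright confocal should resolve both layers in the body wall nearest the objective. The longitudinal ectodermal and circular endodermal fibres lie on either side of the thin mesoglea, usually within a few tens of microns of the surface, so you don't need the full 250 µm. Expect the far wall to be dim and blurred.

Mount under a No. 1.5 coverslip with a spacer of about 300 µm, using either stacked adhesive spacers or two No. 1 coverslips on each side. Take the animals through 30% and 50% glycerol into a non-hardening glycerol antifade, since setting mountants flatten them. They should just touch the coverslip, which saves working distance. Seal with nail varnish, store cold and dark, and image within a couple of days. Avoid methanol and solvent clearing, which spoil phalloidin staining.

Find a flat stretch at 20x, then use a 40x or 63x immersion lens, ideally glycerol, although oil is fine for the near wall. We'll need to confirm the lens and its working distance at setup. Start at one Airy unit with 0.3 to 0.5 µm steps, and project the two layers separately.

Bring several animals, and if you fix more, relax them in 2% urethane for two minutes first, because contracted ones have bunched fibres. If the inner layer is faint, slit a spare lengthwise and mount it flat with a thinner spacer.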